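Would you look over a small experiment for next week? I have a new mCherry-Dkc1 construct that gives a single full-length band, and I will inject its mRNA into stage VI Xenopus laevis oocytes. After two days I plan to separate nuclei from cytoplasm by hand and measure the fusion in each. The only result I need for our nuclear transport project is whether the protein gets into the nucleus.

Collect each nucleus promptly after dissection, because soluble protein leaks out into aqueous buffer and that protein is part of your answer. For the same reason, leave out any soak intended to reduce nucleoplasmic fluorescence.

Oocytes suit this experiment. They become misleading for tagged Dkc1 when the question is nucleolar residence, since the fusion does not detectably build up in their nucleoli. You are measuring only entry into the nucleus, which tagged Dkc1 achieves in these cells, so you have no need for an embryo comparison.

Inject 10 nL of mRNA at 100 ng/μL and incubate for the two days you planned. Dissect in oocyte Ringer's solution, transfer each nucleus straight into a collection tube, and keep the matching cytoplasm. Blot equal oocyte equivalents of the two fractions for mCherry, with your usual fraction markers and uninjected controls. Remember that the nucleus is much the smaller compartment, so equal band strengths mean a higher nuclear concentration. Score full-length fusion in the nuclear fraction as successful entry, and carry on with the transport project in oocytes.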